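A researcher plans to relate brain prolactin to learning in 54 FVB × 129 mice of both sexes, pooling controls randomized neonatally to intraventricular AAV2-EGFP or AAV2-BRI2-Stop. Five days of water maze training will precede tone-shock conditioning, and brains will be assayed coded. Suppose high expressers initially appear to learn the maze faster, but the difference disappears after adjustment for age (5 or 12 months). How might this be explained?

An association that disappears on adjustment suggests that the adjusted variable is related to both measurements. Five-month-old mice may well learn a water maze faster than twelve-month-olds. If they also have more brain prolactin, the high-expressing group will contain more young animals and will appear to learn better, even if prolactin predicts nothing among mice of the same age.

Could pooling the two control vectors have produced the pattern instead? To create the association, one vector would have to shift both prolactin and learning, and for age adjustment to remove it, that vector would also have to be concentrated in one age group. The vectors were randomized at birth, so they should be roughly balanced across ages, and neither is designed to affect prolactin or memory. A modest behavioural difference between them would mainly add scatter, so pooling is reasonable. Fear conditioning comes after the maze and cannot have altered the learning scores, while coding protects the assay from observer bias.

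With 54 mice, a small prolactin effect could go undetected, so the adjusted estimate should be given with its confidence interval, alongside a plot of each age group.

The most likely explanation is **confounding by age**. The high expressers were disproportionately from the faster-learning age group, presumably the younger mice, and the data give no evidence that brain prolactin predicts maze learning independently of age.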